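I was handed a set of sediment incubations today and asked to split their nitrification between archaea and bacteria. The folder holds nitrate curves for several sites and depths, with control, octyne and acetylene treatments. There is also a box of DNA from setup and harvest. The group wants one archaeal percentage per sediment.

I could divide octyne rates by control rates, but that assumes the bacteria stopped. In sediment they can keep working despite repeated dosing. Even ignoring growth, my ratio would only be a ceiling on the archaeal share, and differences between depths might be differences in inhibition.

So I need the DNA first. If bacterial amoA rose under octyne as nitrate built up, I will model growth and nitrate across treatments, estimating residual bacterial activity for each sediment. Wherever I cannot establish how well inhibition worked, I will write "octyne-resistant, possibly including bacteria."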